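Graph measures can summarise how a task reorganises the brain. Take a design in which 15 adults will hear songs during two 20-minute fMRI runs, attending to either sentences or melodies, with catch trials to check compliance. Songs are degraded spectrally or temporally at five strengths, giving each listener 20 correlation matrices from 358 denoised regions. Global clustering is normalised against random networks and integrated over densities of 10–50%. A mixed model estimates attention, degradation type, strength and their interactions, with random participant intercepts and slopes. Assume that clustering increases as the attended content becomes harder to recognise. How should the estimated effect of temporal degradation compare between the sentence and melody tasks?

Let's start with what each task needs from the sound. Recognising sentences depends heavily on rapid temporal modulations, which carry syllables and consonants. Recognising melodies depends more on spectral detail, and sustained pitches survive temporal smearing fairly well. The same temporal degradation therefore makes sentences much harder while affecting melodies relatively little.

Now suppose we got the wrong interaction even though the catch trials looked fine. Could one unusual listener have driven it? With 15 people, someone whose slope difference sits three standard deviations from the rest shifts the mean by about a fifth of a standard deviation. That could tip a marginal significance test. To cancel an effect shared by the other 14, though, that person would need an opposite effect about 14 times the typical size. Everyone serves as their own control, and random slopes carry disagreement between listeners into the uncertainty, so we have no particular reason to expect a reversal.

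We can step further back to the matrices, whose quality catch trials cannot check. Forty minutes divided among 20 conditions gives at most two minutes each, so individual correlations will be noisy. But global clustering pools over 358 regions, each slope draws on five strengths, and fixed densities and normalisation limit the influence of overall connectivity. To manufacture an interaction, residual noise would have to track degradation strength differently in the two tasks. Nothing here suggests that, so lost precision is the likelier cost.

Under our assumption, clustering should rise with temporal degradation during sentence attention and rise much less, or stay nearly flat, during melody attention. We should estimate the sentence-minus-melody difference in strength slopes within the temporal conditions and expect it to be positive. Spectral degradation should show the reverse ordering, producing an interaction among attention, degradation type and strength.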